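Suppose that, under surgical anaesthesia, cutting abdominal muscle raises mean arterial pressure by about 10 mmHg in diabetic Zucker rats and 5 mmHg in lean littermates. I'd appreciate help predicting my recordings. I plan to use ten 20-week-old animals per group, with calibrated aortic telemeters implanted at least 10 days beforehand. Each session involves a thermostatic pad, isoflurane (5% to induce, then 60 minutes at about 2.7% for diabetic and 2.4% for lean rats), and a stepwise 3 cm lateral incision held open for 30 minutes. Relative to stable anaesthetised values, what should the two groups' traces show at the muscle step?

Both groups should show a rise in mean arterial pressure as the muscle is cut, about 10 mmHg above the stable anaesthetised value in diabetic rats and about 5 mmHg in lean rats. As a sympathetic reflex, it should begin within seconds.

Light anaesthesia would alter that prediction, because partial arousal could add larger, erratic surges. However, the isoflurane concentration that prevents movement in half of rats (1 MAC) is roughly 1.4%, putting your diabetic animals near 1.9 MAC and your lean ones near 1.7. Sixty minutes is ample for the brain to approach those levels, even in obese rats. Both groups will be well within surgical anaesthesia, where a small autonomic response to cutting can persist without arousal.

So expect the rises you supposed, with the diabetic response about twice the lean one. Individual traces will vary, and the roughly 5 mmHg difference will be clearest when you subtract each rat's baseline, align the records to the muscle cut and average each group.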